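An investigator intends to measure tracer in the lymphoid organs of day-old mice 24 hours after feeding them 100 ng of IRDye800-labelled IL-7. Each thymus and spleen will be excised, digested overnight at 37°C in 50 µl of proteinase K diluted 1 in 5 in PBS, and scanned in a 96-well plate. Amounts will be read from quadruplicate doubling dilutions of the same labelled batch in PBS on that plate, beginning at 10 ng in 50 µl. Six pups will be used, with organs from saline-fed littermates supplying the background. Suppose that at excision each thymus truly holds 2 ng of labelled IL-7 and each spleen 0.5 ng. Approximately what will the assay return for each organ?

Proteinase K will destroy the IL-7, which might seem to threaten the measurement. However, the scanner detects IRDye800, which survives proteolysis and stays in the digest. Samples and standards share a labelled batch, plate and approximate volume, so fluorescence still converts to the original mass of protein. A newborn's organs weigh only a few milligrams, and digested tissue absorbs and scatters little light near 800 nm, so matrix effects should be modest. Littermate organs correct for autofluorescence. Both amounts fall within the dilution series, provided it extends to the sixth point, about 0.3 ng.

The assay should return approximately 2 ng per thymus and 0.5 ng per spleen.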